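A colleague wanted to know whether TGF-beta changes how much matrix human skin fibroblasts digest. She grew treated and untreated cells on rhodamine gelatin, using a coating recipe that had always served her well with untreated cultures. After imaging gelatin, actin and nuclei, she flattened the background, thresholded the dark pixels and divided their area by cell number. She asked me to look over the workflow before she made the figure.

Gelatin goes dark whether cells digest it or drag it away. TGF-beta can increase fibroblast contractility, so her treated group could gain apparent digestion through tearing alone. I advised returning to the unflattened images of both groups, blinded, and tracing sharp gaps with bright, crumpled margins, especially near stress fibers. She should omit these gaps and folds from the background and mask, then measure area and nuclei in what remains, using one threshold. Torn area and excluded cells need their own columns. Appearance is an unproven guide, so she should check that suspect gaps still form under metalloprotease inhibition.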